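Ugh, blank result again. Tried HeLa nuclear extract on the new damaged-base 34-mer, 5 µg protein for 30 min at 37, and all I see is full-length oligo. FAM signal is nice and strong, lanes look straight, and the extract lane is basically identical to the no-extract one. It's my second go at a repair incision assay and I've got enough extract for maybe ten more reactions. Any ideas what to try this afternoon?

My first bet is that the extract is inactive under your conditions, so run a positive control before spending more on the new oligo. Use a THF duplex if you have one, or a UDG-treated uracil duplex. APE1 is abundant in HeLa extract and should cut either readily with 5 mM MgCl2. Also check that your 34-mer was annealed to its complement, since most repair enzymes need duplex.

If the control cuts, the likeliest problem is that a glycosylase removes your base too slowly, or that it leaves an uncut abasic site. Try 100 fmol duplex in 20 µl with 20 mM HEPES pH 7.5, 50 mM KCl, 1 mM DTT and 0.1 mg/ml BSA, for two hours.

I'd spend four reactions today: the control with magnesium, your oligo with magnesium, your oligo with 2 mM EDTA instead to limit nucleases, and an undamaged duplex with magnesium. Use 10 µg for the last three if you can spare it. Split each finished lesion reaction and heat half in 0.1 M NaOH at 90°C for five minutes, alongside a no-extract sample, then neutralise. Extract-dependent product only after alkali means excision without incision.

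If the control fails, remake the buffer and try fresh extract. If only the control cuts, test a purified glycosylase next, because HeLa extract may barely process this lesion. If yours is an oxidised base, also try one reaction at pH 6.8 with 0.1 mM MgCl2, allowing for any EDTA in the extract. APE1 incises some of these directly, but high magnesium suppresses that activity.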